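A fat droplet inside a yeast cell has little surface to spare. Engineers who attach several enzymes to it can get less product than with their best single attachment, probably because the enzymes crowd one another off.

A target molecule on a rapid test strip also has few sites. If detection and capture use the same antibody, extra detector can weaken the line, probably by leaving nowhere for capture. Both additions seem to come at another user's expense.

Keep this in mind when booking our hydroponic benches.

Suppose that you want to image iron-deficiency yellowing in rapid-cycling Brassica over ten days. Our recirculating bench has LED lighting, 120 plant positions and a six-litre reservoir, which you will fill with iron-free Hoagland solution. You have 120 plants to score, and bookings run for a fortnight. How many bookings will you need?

Every position feeds from one tank, so each added plant reduces the others' ration. The counterparts of surface and binding sites are manganese and zinc, which enter iron-starved Arabidopsis through its uptake system and probably heighten chlorosis. Crowded Arabidopsis stays greener, and we suspect that Brassica at 50 ml each would too, understating its sensitivity.

Schedule by volume per plant, and keep both metals at full strength. Eight bookings would allow 400 ml each, and two would allow 100 ml. Those volumes give strong and clear symptoms respectively in Arabidopsis, but Brassica may need more. Pilot 50, 100, 400 and 800 ml with matched iron-fed controls, and book according to young-leaf chlorophyll.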